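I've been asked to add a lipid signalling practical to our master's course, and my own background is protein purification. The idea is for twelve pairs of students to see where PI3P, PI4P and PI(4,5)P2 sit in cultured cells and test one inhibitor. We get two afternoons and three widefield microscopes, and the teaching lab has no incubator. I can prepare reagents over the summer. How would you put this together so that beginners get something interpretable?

I'd have students stain prefixed cells with fluorescent lipid-binding domains, which needs no teaching lab incubator and suits your background. Over the summer, purify SNAP-tagged Hrs 2xFYVE for PI3P, SidC P4C for PI4P and PLCδ1 PH for PI(4,5)P2 from E. coli. Label with one bright dye, titrate over roughly 50 to 500 nM and freeze aliquots.

For the inhibitor, use 100 nM wortmannin for 30 minutes, since disappearing PI3P spots are easy to score. Treat and fix HeLa cells in a research lab the day before. Give each pair one lipid, with duplicate treated and vehicle coverslips, making 48 plus spares and no-probe controls.

Unlike lipid antibodies, these probes show surface and internal pools with one protocol. Fix for 20 minutes in 4% formaldehyde with 0.2% glutaraldehyde, prewarmed to 37°C, and quench with 50 mM ammonium chloride. Apply probe in PIPES buffer with 0.5% saponin and 5% BSA, staying on ice throughout staining. Avoid Triton, which extracts lipids.

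On afternoon one, students permeabilize, block and stain in that single step for 45 to 60 minutes, wash, postfix and mount. On afternoon two, each pair gets 40 minutes imaging coded samples at fixed exposures. Expect endosomal PI3P spots, surface PI(4,5)P2, and PI4P at the Golgi, surface and endosomes, with only PI3P dropping markedly.

Rehearse once with the same storage times, and keep those slides and images as backups.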